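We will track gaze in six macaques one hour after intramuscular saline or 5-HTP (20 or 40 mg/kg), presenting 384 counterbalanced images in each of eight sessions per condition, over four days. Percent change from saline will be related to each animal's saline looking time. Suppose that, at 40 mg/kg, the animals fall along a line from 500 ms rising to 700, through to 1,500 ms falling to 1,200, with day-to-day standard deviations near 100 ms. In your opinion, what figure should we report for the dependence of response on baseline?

Your number begins as gaze on an image, which the tracker turns into valid samples and then looking time. Blinks and drooping eyelids get left behind at that step, so drowsiness from 5-HTP could shave time off the drug sessions. However, that loss would lower readings and could not lift an animal from 500 to 700 ms. Tracking loss is an unlikely explanation for the two-way pattern.

Those times are then averaged, and the saline mean is used twice, as the predictor and within the change. A saline mean that is low by chance therefore produces an apparent rise. With a day-to-day standard deviation of 100 ms over four days, its error is about 50 ms, against a between-animal standard deviation of roughly 370 ms if your animals are evenly spread. Noise thus supplies about 2% of baseline variance and a spurious slope of about −0.02, or −0.07 with no benefit from averaging. Your slope is −0.5. The extreme animals would regress by roughly 10 ms, whereas they move by 200 and 300 ms.

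Finally, converting to percent divides by baseline, which bends a straight line in milliseconds into a curve. Your endpoints become +40% and −20%, averaging −6 percentage points per 100 ms, but the decline is steeper at low baselines.

I would report a slope of about −0.5 ms of change per millisecond of baseline at 40 mg/kg, crossing zero near 900 ms, with its confidence interval from the six animals and the +40% to −20% range alongside. Correcting for regression to the mean would only move it to about −0.49.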